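When the parts of a system are coupled, blocking one moves the others, and the measured change belongs to them all. Block N-type calcium channels in a cortical dendrite, and calcium entry can actually rise. Those channels normally activate potassium channels that cut the voltage spike short. Without them, the spike widens and other routes admit more calcium. Even a perfectly selective drug would mislead you.

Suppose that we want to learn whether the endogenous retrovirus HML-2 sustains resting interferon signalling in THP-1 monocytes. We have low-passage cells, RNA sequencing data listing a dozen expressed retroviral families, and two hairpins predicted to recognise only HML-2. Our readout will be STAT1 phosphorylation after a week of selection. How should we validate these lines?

We are again removing one component from a network whose other members may respond. HML-2 is our blocked channel, and the other families are our other routes. Interferon or NF-κB could connect them as voltage does, since retroviral double-stranded RNA stimulates these signals, which can drive retroviral promoters. But this coupling would pull the neighbours down, so we would overestimate our target.

That feedback is unproven, but limited evidence does show that HML-2 knockdown can lower distant families. So choose about five from your expression list, including some with no hairpin match. Design primers in regions conserved among each family's copies, and confirm that they cannot amplify HML-2. Run them beside the target for each hairpin, with no-reverse-transcriptase controls. If they drop, assign any STAT1 change to the reduction of several families following HML-2 targeting.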